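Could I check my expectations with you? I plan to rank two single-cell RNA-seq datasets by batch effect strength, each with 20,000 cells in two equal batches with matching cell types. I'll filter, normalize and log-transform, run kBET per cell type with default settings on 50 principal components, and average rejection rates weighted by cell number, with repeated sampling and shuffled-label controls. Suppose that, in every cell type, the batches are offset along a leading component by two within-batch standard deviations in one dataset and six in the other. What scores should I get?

Let's draw two pairs of bell curves, one separated by two standard deviations and the other by six. The first pair overlaps appreciably and the second hardly at all. We then need to ask whether kBET can express that difference.

It tests whether each sampled neighbourhood departs from the overall 50:50 batch ratio, and reports the fraction rejected. That suits detecting subtle residual mixing problems. To work as a graded scale, it needs a fair share of neighbourhoods to pass, which requires weak effects or small neighbourhoods. Its default neighbourhood size grows with the sample, so with thousands of cells per type we will typically have hundreds of neighbours. At 200 neighbours, about 57:43 is enough for rejection, and at 500, about 54:46 is enough.

Now we place a cell at the centre of one batch in the milder dataset. The local density ratio there is about 88:12, far beyond either threshold. Only a thin strip midway between the batches is balanced enough to pass, holding roughly 5 to 10% of cells. At six standard deviations, that strip is practically empty.

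We might hope that noise across 50 components blurs the neighbourhoods enough to help. It does soften the imbalance, but the offset lies on a leading component, and even 70:30 is rejected decisively. Rare cell types may reject less often, but weighting by cell number gives them little influence.

So we should expect roughly 0.9 to 1.0 for the two-deviation dataset and essentially 1.0 for the six-deviation dataset, with shuffled labels near 0.05 or below. The scores will be close to tied at the ceiling, and any small gap will not convey the threefold difference in offset. To rank strength, we should use the distance between batch centroids within each cell type, divided by the within-batch standard deviation along that direction, which should return about two and six.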